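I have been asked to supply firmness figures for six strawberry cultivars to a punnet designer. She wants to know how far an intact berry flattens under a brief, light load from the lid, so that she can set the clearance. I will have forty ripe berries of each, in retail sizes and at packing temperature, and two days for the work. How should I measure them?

A berry has an outside and an inside, and any overall figure can hide a difference confined to one. I remember that tiny cartilage grafts can look largely alive after thawing even when their surface cells are dead. In strawberry genetics, such merging may be why compression testers can lose signal that separate hand scores of skin and flesh retain.

That only misleads someone who needs to know about the parts, though. Two of my cultivars may well flatten equally, one owing to its skin and the other to its flesh, and the lid will treat them alike. Their combined response is exactly what the designer needs.

I'll use the ordinary compression tester on whole berries, at the lid's load and at packing temperature, and send her the mean and spread of deformation for each cultivar.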